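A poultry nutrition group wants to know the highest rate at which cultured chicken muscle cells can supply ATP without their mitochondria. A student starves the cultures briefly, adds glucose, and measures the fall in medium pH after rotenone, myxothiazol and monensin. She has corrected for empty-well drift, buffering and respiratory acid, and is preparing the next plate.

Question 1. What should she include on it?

She should add identically handled cells fed only glutamine or only pyruvate, and calculate their apparent capacity, B, beside the glucose value, G.

Question 2. Why are her existing corrections insufficient?

After these drugs, sugar-free cells can show acidification that survives them all. It may approach a fifth of G, but its size in chicken cells needs measuring.

Question 3. How should she use B?

She should report B/G and repeat her calculations with each experiment's G − B. This shows the possible overstatement, without proving that glucose wells share the background.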